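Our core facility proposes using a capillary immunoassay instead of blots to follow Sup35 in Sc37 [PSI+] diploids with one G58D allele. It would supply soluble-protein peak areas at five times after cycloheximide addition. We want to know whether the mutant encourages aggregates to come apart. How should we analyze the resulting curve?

Each peak area reflects the starting soluble pool plus release minus capture, provided total Sup35 holds. Dividing by the first area gives R(t) = area(t) / area(0). Wild-type Sc37 cells lose soluble Sup35, whichever instrument reads it, and G58D at 1:1 removes that loss. Requiring an upward curve can therefore miss the effect. Measure a wild-type Sc37 curve too, and calculate D(t) = mutant R(t) − wild-type R(t). Then repeat with guanidine to inhibit Hsp104. Treat a positive D, with a mutant curve that guanidine lowers, as indirect evidence of enhanced disassembly.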